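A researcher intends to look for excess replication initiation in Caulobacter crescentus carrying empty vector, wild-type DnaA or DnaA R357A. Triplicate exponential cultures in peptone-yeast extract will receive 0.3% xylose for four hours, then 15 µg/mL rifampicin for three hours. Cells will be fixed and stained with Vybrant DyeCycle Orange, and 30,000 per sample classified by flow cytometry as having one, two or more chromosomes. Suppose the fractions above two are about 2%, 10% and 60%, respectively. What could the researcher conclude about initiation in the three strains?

Your readout depends on what happens during the rifampicin incubation, so I would consider that first. Rifampicin blocks new initiation while allowing existing forks to finish, and three hours is ample for a normal Caulobacter replication round. Final DNA content therefore approximates the number of origins present when the drug went in. Stalled forks in heavily over-replicating cells, or some residual division, would lower the counts and tend to understate the mutant's effect. To manufacture a gap between 10% and 60%, the drug would have to allow extra initiation in about half the mutant cells while blocking it in the others. That is unlikely, and the 2% vector value shows that the procedure creates little background.

You might also wonder whether cells accumulate chromosomes simply because they fail to divide, or stick together during fixation. Excess DnaA activity can cause elongation, so delayed division may contribute to the exact percentages. However, Caulobacter normally initiates once per division cycle, and more than two chromosomes in one cell means that this coupling has broken. With an initiator as the manipulated protein, excess initiation is much the most economical explanation. Ordinary singlet gating and a look under the microscope should deal with clumps.

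You can reasonably conclude that the vector strain keeps essentially normal once-per-cycle control, that extra wild-type DnaA causes modest over-initiation, and that R357A causes much more, with about six times as many affected cells as the wild-type construct. That comparison shows an effect beyond simply expressing another dnaA gene and fits a hyperactive mutant protein. The sixfold figure describes the fraction of cells rather than the initiation rate, and a claim about activity per molecule would also need comparable DnaA levels on an immunoblot.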